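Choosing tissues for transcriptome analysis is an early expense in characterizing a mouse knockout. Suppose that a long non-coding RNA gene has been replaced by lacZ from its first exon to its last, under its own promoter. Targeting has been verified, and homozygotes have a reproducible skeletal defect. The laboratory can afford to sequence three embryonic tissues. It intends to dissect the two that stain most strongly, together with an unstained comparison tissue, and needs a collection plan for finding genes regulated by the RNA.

The collection plan depends on whether this allele reports expression. If it does not, there will be no blue tissue to select, and the unstained comparison tissue could be a major site of the RNA's action. The skeletal defect cannot settle this. At Hotair, a near-complete replacement from exon 1 and a small replacement from exon 2 cause the same vertebral change, yet only the latter reports faithfully. Proceed in the following order.

1. Map the breakpoints, and trace every reference image to the allele that produced it. This is the most important step. If the design matches a failed reporter, expect little or no specific staining and plan around RNA localization. If it has no record, regard it as unvalidated.

2. Before booking sequencing, stain about five heterozygotes near embryonic day 12.5 for up to 24 hours. Include wild-type littermates and a proven lacZ line, and allow absence of specific staining as an outcome.

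3. Locate the endogenous RNA in stage-matched wild types by in situ hybridization.

4. Interpret the assays together. Matching patterns justify dissection guided by staining. A blank positive control calls for repeating the stain. Blank heterozygotes with a working control and detectable RNA cast suspicion on the allele. If the RNA is absent too, try other ages or inducing conditions.

5. If the reporter fails, choose all three tissues from the wild-type RNA map and dissect mutants and controls by anatomical landmarks. The full deletion remains useful for studying loss of function.

6. If marked cells are essential, build a second allele that retains exon 1 and the first intron, giving lacZ its own start codon and Kozak consensus. Validate it and compare its phenotype with the full deletion, since the retained RNA could function.

Exon 1 replacements do not generally fail. The direct evidence comes from one locus and supplies no failure rate, so each line must be judged by its own record and pilot.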